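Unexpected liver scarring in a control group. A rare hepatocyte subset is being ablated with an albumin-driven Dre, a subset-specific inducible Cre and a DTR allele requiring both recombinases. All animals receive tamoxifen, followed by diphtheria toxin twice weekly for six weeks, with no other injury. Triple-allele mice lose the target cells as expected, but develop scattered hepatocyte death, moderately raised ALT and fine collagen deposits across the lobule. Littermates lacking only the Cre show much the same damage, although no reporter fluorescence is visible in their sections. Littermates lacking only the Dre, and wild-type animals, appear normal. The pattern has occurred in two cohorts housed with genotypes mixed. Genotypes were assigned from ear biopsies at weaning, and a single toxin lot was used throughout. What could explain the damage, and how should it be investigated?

The likeliest cause is Cre-independent DTR expression in hepatocytes. Albumin-Dre removes the rox stop throughout the liver, leaving only the lox stop, and slight read-through could make cells toxin-sensitive without visible fluorescence. Repeated killing would then produce the scarring. Alternatively, Dre may occasionally recombine the loxP sites, with those cells dying before you section. Less likely are toxicity from Dre itself or mistyped Cre carriers. Normal cage mates argue against the toxin lot, tamoxifen alone or infection.

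First re-genotype the affected controls from stored liver. Then take toxin-naive Dre/DTR mice and test liver by PCR across each stop, RT-qPCR for DTR, and RNAscope or anti-reporter staining, using Dre-negative littermates as the baseline. DTR transcript with an intact lox stop suggests read-through, whereas a deleted stop and scattered bright cells indicate recombination.

Next compare Dre/DTR mice given toxin or vehicle with Dre-only mice given toxin, about four each, all after tamoxifen. Measure ALT at baseline and 48 hours after doses, with histology at two weeks. Injury requiring both DTR and toxin confirms leak, while injury in Dre-only mice implicates the driver.

For leak, titrate the toxin down and shorten the course, since true targets should express far more receptor. Check ALT, cell death and collagen in Dre/DTR mice over the whole revised schedule, because mild damage can accumulate. If no selective dose exists, switch to a tighter allele or another ablation system. An inducible Dre is unlikely to help, as it still removes the rox stop across the lineage once induced. Keep the Cre-negative Dre/DTR mice as your main control, on identical tamoxifen and toxin, and for now don't attribute the fibrosis to subset loss.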